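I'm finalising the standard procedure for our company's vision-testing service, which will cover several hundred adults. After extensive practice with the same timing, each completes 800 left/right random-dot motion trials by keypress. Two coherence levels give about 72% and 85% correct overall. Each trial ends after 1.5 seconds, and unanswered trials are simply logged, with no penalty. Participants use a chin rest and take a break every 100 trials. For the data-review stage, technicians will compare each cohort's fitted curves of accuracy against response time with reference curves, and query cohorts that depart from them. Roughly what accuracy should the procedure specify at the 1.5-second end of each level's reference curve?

The figures of 72% and 85% average over all response times, so neither can be carried to the end of the curve. Trials in which evidence builds quickly are answered early and leave the pool. Those still open near 1.5 seconds are disproportionately ones in which the evidence stayed ambiguous or attention lapsed.

What happens to those trials determines the endpoint. If participants demanded the same amount of evidence throughout, late answers would remain reasonably accurate, and undecided trials would time out and vanish from the curve. The absence of a penalty makes that tempting to assume. However, these people have practised extensively with the deadline, have been asked to answer, and gain nothing by withholding a guess. I expect most to lower their standard as time runs out, until almost any evidence triggers a keypress, though experimental findings on this are mixed.

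An answer given at the last moment therefore rests on evidence too weak to have met even that falling standard earlier, and should be little better than a guess. This applies at both coherences. The stronger stimulus leaves fewer trials undecided, but those remaining are still ambiguous, so the curves should converge. Motor delay and participants who tolerate timeouts could keep them slightly above chance.

Fatigue and head movement are adequately handled by the breaks and chin rest, and practice limits learning during the session. Sparse data matter more. Even with 800 trials each, few responses will fall near the deadline, so the fitted endpoint risks being largely an extrapolation that triggers queries about sound cohorts.

Specify roughly 50% at 1.5 seconds for both coherence levels. I am fairly confident of a fall to near chance, though the true value could be several points higher. Because late responses will be scarce, technicians should not query a cohort on that endpoint alone.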